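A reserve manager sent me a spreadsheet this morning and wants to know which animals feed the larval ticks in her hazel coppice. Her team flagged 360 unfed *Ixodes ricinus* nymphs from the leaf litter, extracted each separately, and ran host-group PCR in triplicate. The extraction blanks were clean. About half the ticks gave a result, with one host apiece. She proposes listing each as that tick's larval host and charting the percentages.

Could any of these signals belong to a different meal? That would worry me with questing adults. They have fed twice, and larval host DNA can survive both molts, appearing about as often as nymphal host DNA and sometimes alone. One host in an adult cannot be assigned a stage, and two may both be real. Labs report mixed results on that persistence, so for an adult survey I would check it in ticks reared on known blood.

But her ticks are all unfed nymphs. Each has fed only as a larva, which leaves no earlier meal to confuse with that one. Her reading is right, and I'll go ahead with it.

I'll count each host once per tick, divide each host's detections by all host detections, and title the chart "Shares of detected larval meals." Beside it I'll give the proportion of ticks with no result, since those meals remain unknown. Before comparing seasons, I'll look at detection rates by collection date, because the signal generally fades after molting.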